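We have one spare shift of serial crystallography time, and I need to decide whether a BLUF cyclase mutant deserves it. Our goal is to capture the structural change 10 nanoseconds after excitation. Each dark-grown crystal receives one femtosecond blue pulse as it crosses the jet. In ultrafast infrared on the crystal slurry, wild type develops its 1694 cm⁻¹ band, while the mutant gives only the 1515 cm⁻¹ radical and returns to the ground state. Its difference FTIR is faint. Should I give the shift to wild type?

Yes, use the shift for wild type. Spectra like your mutant's can mislead when the aim is to predict catalysis under a lamp. There, each molecule is excited repeatedly, and rare successes build up in a state that lasts seconds. Protein that is already switched on can also contribute turnover while cancelling from a difference spectrum.

Your crystals each get one pulse, so nothing can build up. Any molecules already switched on will cancel from your light-minus-dark map too. What you need is the fraction converted by a single excitation, and ultrafast infrared on the slurry reports just that.

Make the ordinary feasibility estimate. Normalize both infrared data sets to the initial flavin bleach, then divide the detection limit at 1694 cm⁻¹ by the wild-type amplitude. This gives an upper bound on the mutant's relative yield. Since the number of diffraction patterns required rises roughly as the inverse square of the converted fraction, a tenfold lower yield would demand about a hundred times more data. Collect interleaved light and dark wild-type images instead.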